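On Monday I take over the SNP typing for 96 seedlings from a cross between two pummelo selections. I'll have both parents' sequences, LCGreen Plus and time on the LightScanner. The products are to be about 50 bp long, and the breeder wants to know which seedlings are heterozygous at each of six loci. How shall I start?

A heterozygote's melt gets its shape from two alleles amplifying and then pairing in matched and mismatched combinations. A second heterozygous site beneath a primer can deform that shape enough to obscure the call, even from the 5' end. Checking only 3' ends would miss it.

I'll compare every base of both primers with both parents and design around any variants. If heterozygotes split into different shapes, I'll hold those calls and repeat them with the three genotype controls. Any assay that splits again will be replaced.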